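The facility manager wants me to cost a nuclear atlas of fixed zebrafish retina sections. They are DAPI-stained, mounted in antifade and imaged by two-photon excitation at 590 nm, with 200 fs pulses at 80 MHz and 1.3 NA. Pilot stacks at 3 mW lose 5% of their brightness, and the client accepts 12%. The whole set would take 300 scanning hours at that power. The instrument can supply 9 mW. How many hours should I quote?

A hasty quote would assume squared signal and cubic bleaching, predict triple the dose, reject 9 mW and charge for 300 hours. Fixed DAPI here should have a bleaching exponent between 1 and 2, against about 1.7 for signal. Tripling power therefore means 3–9 times faster fading but a similar dose at equal counts. Allowing for saturation, I will assume fivefold signal and 9/5 = 1.8 times the dose, giving about 9% loss and 60 hours. Evidence is limited, so I will measure fading per detected photon at three powers before committing.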